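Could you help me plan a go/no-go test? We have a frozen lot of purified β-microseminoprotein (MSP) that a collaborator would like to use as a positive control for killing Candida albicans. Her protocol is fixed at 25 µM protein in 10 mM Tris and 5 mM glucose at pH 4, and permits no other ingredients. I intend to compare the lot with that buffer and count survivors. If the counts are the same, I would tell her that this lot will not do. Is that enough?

Go ahead with the comparison against buffer. Her protocol allows no additives, so the question is whether this lot kills unaided, and your design measures exactly that.

You would need more if you were deciding whether to throw the protein away. MSP that seems inert toward C. albicans, even in acid with no calcium supplied, can kill after EDTA is added. That is why disposal should wait for a test with equimolar EDTA and a chelator-only control. Activity that requires EDTA would be of no use to her, however, so those conditions cannot alter your answer.

Use her strain and, if possible, her own buffer, since the water can affect how a preparation behaves. Put 4,000–10,000 cells into replicate tubes with or without 25 µM MSP. Follow her incubation conditions, or use four hours at 37°C if she leaves them open, and then plate. Include known active material so that you can trust a negative.

Send the lot if it kills as strongly as she requires. If it matches buffer, tell her it is unsuitable for her protocol and return it to your freezer.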